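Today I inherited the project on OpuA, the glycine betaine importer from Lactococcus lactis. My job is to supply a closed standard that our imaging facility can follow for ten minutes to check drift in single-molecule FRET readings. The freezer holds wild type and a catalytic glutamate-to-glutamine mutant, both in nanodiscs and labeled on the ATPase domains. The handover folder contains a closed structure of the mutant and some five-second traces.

What I need is persistence, and nothing in that folder measures it. The structure tells me closed particles were plentiful, and five seconds could make a cycling protein look still. The mutant can open by reversing closure. That takes tens of minutes in some transporters, while others reopen in tens of seconds, no later than wild type. I can't assume vanadate works either, since some transporters remain largely open in it.

So I'll compare the mutant with wild type in 1 mM orthovanadate, alongside plain wild type. Each gets activating buffer, 5 mM Mg-ATP and saturating betaine, including during imaging. Once the high-FRET fraction settles, I'll record with illumination sparse enough to cover ten minutes, accepting that I may miss brief openings.

I'll extract occupancy and closed dwells, listing molecules that never close outside the kinetics. Permanent signal losses give me k_bleach, and then 1/τ_closed = 1/τ_observed − k_bleach.

For half my molecules to last, I need τ_closed above 600/ln 2, about 870 seconds, and clearly above plain wild type. If neither candidate manages that, I'll tell the facility to use only closed segments.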